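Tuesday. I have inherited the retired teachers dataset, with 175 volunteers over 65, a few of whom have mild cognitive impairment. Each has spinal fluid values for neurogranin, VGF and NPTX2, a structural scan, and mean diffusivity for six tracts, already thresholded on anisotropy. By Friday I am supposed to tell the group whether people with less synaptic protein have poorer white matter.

What else would give me low protein and high diffusivity in one person? At these ages, big ventricles could. Extra fluid may dilute the protein while also contaminating tract voxels with fast-diffusing water. Mildly contaminated voxels pass an anisotropy threshold, and covarying white matter volume would not capture ventricle size.

So segmentation comes first. I will regress total ventricular volume on intracranial volume and save the standardized residual as V. Then I need diffusivity ~ protein + age + sex, followed by the same model plus V, on the same rows. That makes eighteen pairs, because I cannot assume that neurogranin behaves like VGF or one tract like another.

My table will show both slopes with confidence intervals, alongside 1 − (adjusted slope / original slope). I should watch that shrinkage, since a p-value can rise through lost precision alone. I will also rerun without the impaired volunteers.

Slopes that hold I can call independent of ventricular size. Those that collapse I will call inseparable from enlargement. I cannot call them artifacts, because real neurodegeneration widens ventricles too.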